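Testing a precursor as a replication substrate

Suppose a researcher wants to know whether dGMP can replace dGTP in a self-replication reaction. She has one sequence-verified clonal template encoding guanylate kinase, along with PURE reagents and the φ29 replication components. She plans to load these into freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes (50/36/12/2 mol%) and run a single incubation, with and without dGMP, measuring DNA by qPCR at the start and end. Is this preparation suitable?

It is suitable. This membrane becomes a problem when genotypes compete on dGMP, because liposomes that make the kinase also support replication of kinase-free DNA in neighboring liposomes. Such selections call for fresh membranes containing 30 mol% cholesterol, which partly restores the producers' advantage.

Here every template is the same clone, so there is no competitor to profit from shared product. The question is simply whether replication occurs, and the usual membrane supports this reaction. Keep the planned lipids, divide final by initial copy number, and compare the samples with and without dGMP.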